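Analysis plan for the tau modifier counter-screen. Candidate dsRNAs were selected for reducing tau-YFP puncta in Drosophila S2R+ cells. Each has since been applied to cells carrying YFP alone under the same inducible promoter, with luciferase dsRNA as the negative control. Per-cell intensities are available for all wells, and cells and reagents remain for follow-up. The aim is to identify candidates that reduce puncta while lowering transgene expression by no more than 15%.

The usual first step would be to keep candidates resembling the luciferase wells. However, if that dsRNA lowers YFP through an off-target match, candidates that lower it equally will pass. We will therefore first measure it alongside untreated cells and a second, unrelated dsRNA, identically induced, in independent repeats. Its ratio to untreated cells, c, makes our real allowable loss 1 − 0.85c. Close agreement among all three permits the ordinary filter. If luciferase alone is low, we will replace it and retest retained candidates. If both dsRNAs are equally low, dose-matched controls remain the baseline.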